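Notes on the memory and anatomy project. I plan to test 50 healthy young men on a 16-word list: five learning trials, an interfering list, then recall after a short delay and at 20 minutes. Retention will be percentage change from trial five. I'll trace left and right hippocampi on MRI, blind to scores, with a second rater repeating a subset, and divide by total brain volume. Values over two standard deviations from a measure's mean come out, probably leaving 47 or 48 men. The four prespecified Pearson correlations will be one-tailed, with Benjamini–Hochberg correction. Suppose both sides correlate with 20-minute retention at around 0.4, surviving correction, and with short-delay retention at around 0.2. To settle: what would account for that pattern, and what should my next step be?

My first thought is whether a few men could be carrying the correlations. With about 48 people, one man three standard deviations out on both measures could add nearly 0.2. But my exclusion rule removes such cases. Someone just inside both limits could still sit far from the fitted line, yet would shift the correlation by only about 0.1, and points running against the trend would weaken it. Manufacturing 0.4 would take several men aligned in the same direction. That seems unlikely, and scatterplots with and without the exclusions would show it.

I also wonder how much to make of the contrast between delays. Both scores share the trial-five baseline, and if they correlate at roughly 0.6, the difference between 0.4 and 0.2 gives a z of only about 1.6. Healthy young men may also lose so few words at the short delay that there is little variation to explain. That limits a claim about timing, but it doesn't undermine the 20-minute association. Since left and right volumes are closely related, I would count their agreement as one finding.

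My likeliest reading is that men with relatively larger hippocampi really do retain somewhat more of what they learned, with volume accounting for about 16% of the variance. Short-delay recall already depends on the hippocampus after an interfering list, but another 20 minutes gives differences in early consolidation and retrieval more room to appear. I would therefore read 0.2 as probably a weaker expression of the same relationship.

My next step is to compare the dependent correlations directly and regress 20-minute recall on bilateral volume, adjusting for trial-five and short-delay recall. I would then test a new sample with a longer list and an added 24-hour delay. If volume relates to the durability of memory, it should predict forgetting beyond the short-delay score.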